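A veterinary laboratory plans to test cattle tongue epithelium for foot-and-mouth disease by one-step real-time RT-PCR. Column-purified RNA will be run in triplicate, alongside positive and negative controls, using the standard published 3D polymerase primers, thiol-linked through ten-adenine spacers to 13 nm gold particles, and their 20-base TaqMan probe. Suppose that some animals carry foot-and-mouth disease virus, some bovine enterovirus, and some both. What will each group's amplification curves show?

The expected result is that animals carrying foot-and-mouth disease virus give sigmoidal amplification curves in all three replicates, with earlier threshold crossings where there is more viral RNA. Epithelium from fresh lesions is rich in virus, so those samples should rise early. Animals carrying only bovine enterovirus should give flat traces like the negative control, and animals carrying both should resemble the first group.

Both viruses are picornaviruses with a 3D polymerase gene, so one might wonder whether primers crowded onto gold could copy enterovirus RNA and give false positives. For that to happen, both primers would have to anneal and extend on the enterovirus sequence, facing each other a short distance apart, and the 20-base probe would then have to bind between them at about 60 °C and be cleaved. These viruses belong to different genera, however, and their polymerase genes are far too divergent in nucleotide sequence to supply all three matches. The gold changes where the primers sit and may affect their efficiency, but they still recognize their targets by base pairing. The adenine spacers simply hold them away from the surface and cannot pair with a viral poly(A) tail. Even if a stray product formed, it would lack the probe site and generate no TaqMan signal.

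In a mixed infection, the enterovirus RNA is therefore just more background alongside the abundant bovine RNA, and it will not compete appreciably for reagents.

The straightforward reading holds. Samples with foot-and-mouth disease virus alone and samples with both viruses will amplify, with Ct values set by their foot-and-mouth disease virus load, while samples with only enterovirus will stay at baseline.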